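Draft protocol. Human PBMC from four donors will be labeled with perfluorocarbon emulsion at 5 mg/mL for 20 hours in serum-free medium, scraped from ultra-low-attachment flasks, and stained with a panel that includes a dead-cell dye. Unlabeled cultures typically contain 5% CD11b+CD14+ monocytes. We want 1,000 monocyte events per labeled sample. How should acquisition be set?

Comments. Dead cells binding antibody are the usual concern after serum-free culture, but your dye excludes them. I would look at the transfer, because only what leaves the vessel gets counted. Whenever collection favours some components, the others are underreported. In fluorescent sulfatide assays, for example, the lipid's breakdown products largely escape into the medium, so collecting only the cells understates turnover.

Your uncollected portion is whatever stays on the flask. Labeled monocytes appear to stick more, and may also internalize CD14, though neither explanation is established. An acquisition sized for 5% would fall far short.

Labeling can lower the measured monocyte fraction 8- to 17-fold, despite low-attachment plastic, scraping and unchanged viability. The evidence is limited, but plan on 5–12% of the unlabeled frequency:

1. Measure each donor's baseline in unlabeled cells cultured and harvested identically.
2. At a 5% baseline, allow 1,000 / (0.05 × 0.05), or 400,000 live events.
3. Stain extra cells to cover death and handling losses, and stop acquisition on the monocyte count.
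4. Pilot paired cultures, then replace the planning factor with one just below your lowest labeled-to-unlabeled ratio.
5. Record absolute monocyte recovery as a quality check separate from viability.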